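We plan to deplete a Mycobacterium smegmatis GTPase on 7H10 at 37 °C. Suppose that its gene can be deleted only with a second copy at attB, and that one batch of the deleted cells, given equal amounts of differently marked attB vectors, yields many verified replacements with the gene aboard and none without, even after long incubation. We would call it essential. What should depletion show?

Poor competence is the obvious fear with a failed transformation, but the same batch would have accepted your other vector.

Your claim does rest on something not appearing, which deceives when appearing takes an additional ability. In biotin-based neighbour mapping, a true neighbour can stay faint simply because it labels badly. Similarly, a viable deletion mutant may never emerge from competition and sucrose counterselection, making its gene seem vital.

Your replacement comparison, however, bypasses allelic exchange and asks directly whether cells can give up their last copy. With that outcome, essentiality under these conditions is well supported. Proceed with depletion, and expect growth to slow or stop once the protein falls far enough.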